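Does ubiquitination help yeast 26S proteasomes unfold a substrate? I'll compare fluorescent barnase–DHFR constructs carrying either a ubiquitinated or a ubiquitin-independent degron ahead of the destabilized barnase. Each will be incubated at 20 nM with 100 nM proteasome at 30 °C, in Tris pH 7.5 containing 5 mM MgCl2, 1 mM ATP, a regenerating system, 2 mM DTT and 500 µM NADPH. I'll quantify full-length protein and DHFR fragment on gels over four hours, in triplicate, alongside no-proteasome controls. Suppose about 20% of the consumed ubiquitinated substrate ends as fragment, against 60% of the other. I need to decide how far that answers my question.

Let's draw the fork. The proteasome digests the degron and barnase, reaches DHFR, and either unfolds it or releases a fragment. Because we divide by substrate consumed, differences in initial recruitment largely cancel. The ratio of unfolding to release is 80/20, or 4, with ubiquitin, and 40/60, or about 0.67, without it. That is a sixfold difference.

Could NADPH be acting on the proteasome? We have the same concentration in both reactions, stabilising the same DHFR domain. To create our result, it would need a large effect selective for one degron, and we have no good reason to expect that. A general effect would shift both values without explaining the gap.

Could the ubiquitin-independent substrate instead be clipped by a route that cannot unfold DHFR, such as free 20S core? To turn 20% fragment into 60%, that route would have to handle half of all the substrate consumed. That is unlikely with predominantly intact, ATP-maintained 26S and an effective degron, and a native gel would reveal substantial free core.

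So we can reasonably answer yes: ubiquitin-dependent targeting makes these proteasomes about six times more favourable to unfolding DHFR than to releasing it, relative to the other degron. We should count the whole ubiquitinated smear when measuring consumption. Our ratio does not distinguish faster unfolding from slower release, and the degrons differ in more than ubiquitin, so attributing the effect strictly to the modification would take one degron tested with and without it.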